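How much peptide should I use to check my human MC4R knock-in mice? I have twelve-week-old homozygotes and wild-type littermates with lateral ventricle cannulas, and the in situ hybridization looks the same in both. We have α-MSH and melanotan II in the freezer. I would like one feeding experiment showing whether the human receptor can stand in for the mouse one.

The usual first choice is 1 nmol of either peptide, but that can suppress feeding fully even through a less sensitive receptor. With α-MSH, a difference apparent around 40 pmol can be gone at 200 pmol, so a nanomole overshoots about 25-fold.

Use α-MSH, which mice actually make, and compare vehicle, 40 pmol and 200 pmol. Deliver the peptide as 2 µL of 20 or 100 pmol/µL. These amounts are not firmly established, so first try three- to fivefold steps in your wild types and put the low dose near the smallest that works reliably. Keep the high dose fivefold above it as your positive control.

Inject two hours before lights-off, measure intake for five hours, and express it relative to each mouse's baseline. Then test the genotype-by-dose interaction.

Knock-ins that fall short only at the low dose have reduced sensitivity. If they fail at both, bring out the melanotan II and check trafficking. If both genotypes respond maximally to both doses, step down again. Weigh them too, since normal expression does not rule out obesity.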